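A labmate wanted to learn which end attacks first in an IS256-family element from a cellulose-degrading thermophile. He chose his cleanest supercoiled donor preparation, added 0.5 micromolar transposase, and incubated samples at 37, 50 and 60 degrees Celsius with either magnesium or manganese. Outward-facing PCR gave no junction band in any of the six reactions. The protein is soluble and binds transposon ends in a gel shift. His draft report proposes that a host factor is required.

A host factor is a premature explanation, because all six reactions shared one supercoiled substrate. Supercoiling helps some transposases pair their ends, but in this family it can prevent detectable Figure-eight formation, even where it speeds the later integration step. Changing heat and metal left that possibility untested.

He should repeat one condition with donor linearized at a unique backbone site before the transposase goes in, keeping both ends and their flanking DNA whole. An equal amount of the supercoiled stock belongs beside it as the comparison, and should be cut only after the reaction is stopped. A one-ended linear donor and an inactive-protein reaction will expose PCR artifacts.

If a specific band appears, he should clone it and screen a few dozen colonies, as many may not be junctions. The flank matching each spacer identifies the end that was attacked. If none appears, he should test the protein by integrating precleaved ends into supercoiled target. Only one enzyme underpins this advice on topology, so linear donor is the first thing to try but is no guarantee.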